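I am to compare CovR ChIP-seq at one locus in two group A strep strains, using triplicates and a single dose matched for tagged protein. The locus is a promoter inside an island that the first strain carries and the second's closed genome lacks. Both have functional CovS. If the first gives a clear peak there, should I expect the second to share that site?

This has the look of a comparison in which equal amounts disguise unequal activation. CovR phosphorylation can be about fivefold apart between strains, leaving a perfectly good site undetected in either. Other groups' findings are mixed, so for conserved loci I would check, using two doses and Phos-tag gels.

But a site must exist before it can be hidden. These strains may well differ in phosphorylation, and that could change the peak's height in the first. No amount of CovR, in either form, can bind an island that isn't in the second.

I expect no corresponding site, then, and I'll keep the single dose. I'll map each strain to its own genome and, if the peak replicates above the usual controls, report it as specific to the first strain because the second lacks the DNA.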